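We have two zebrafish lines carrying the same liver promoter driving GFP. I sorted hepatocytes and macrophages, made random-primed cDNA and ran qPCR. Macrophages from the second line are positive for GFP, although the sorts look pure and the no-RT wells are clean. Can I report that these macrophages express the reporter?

Not yet, because random-primed cDNA also captures antisense RNA. This may explain why mouse RIP-mOVA thymus gives Ova signal across antigen-presenting subsets, including dendritic cells, while RIP-OVAhi, with the same promoter, gives it only in mature medullary epithelium. Your fish may differ, so test them.

Run separate reverse transcriptions with the reverse primer (copies sense), the forward primer (copies antisense) and no primer (background). Use tagged primers if background is substantial. Estimate background-subtracted sense (S) and antisense (A) copies from standard curves, report S and S/(S+A), and confirm sense RNA in situ.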